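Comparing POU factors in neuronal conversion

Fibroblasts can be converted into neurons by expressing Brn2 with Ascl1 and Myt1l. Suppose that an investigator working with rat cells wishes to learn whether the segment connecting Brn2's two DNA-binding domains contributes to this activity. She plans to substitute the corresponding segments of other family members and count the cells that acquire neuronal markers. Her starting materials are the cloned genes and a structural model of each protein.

Keep the recipient's basic cluster exactly as it is, and let the chimera's length change if necessary. This cluster lies where the linker meets the homeodomain, and its size can vary among relatives. Counting backward from a conserved position misclassifies the start of a longer donor cluster as linker, and alignment software may do likewise. Even one transferred arginine may make a partial defect appear total.

Begin by delimiting all consecutive arginines and lysines at this site in each parent. Anchor the two clusters at their beginnings and ends, absorbing any difference as an internal gap. Copy the donor from just beyond the upstream domain's last structurally equivalent residue to just before its cluster, then return to Brn2 at its first cluster residue. Inspect both finished junctions for unintended additions.

When a residue could reasonably belong to either element, make the chimera both ways. A third form, neutral at that position, helps separate charge from spacing. Compare neuron yields with unmodified Brn2 at equal expression, and regard only the shared deficit as the linker's contribution.

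The rule rests on one pair of paralogs in mouse pluripotency induction. In neuronal conversion it is a precaution, whose importance these comparisons will reveal.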